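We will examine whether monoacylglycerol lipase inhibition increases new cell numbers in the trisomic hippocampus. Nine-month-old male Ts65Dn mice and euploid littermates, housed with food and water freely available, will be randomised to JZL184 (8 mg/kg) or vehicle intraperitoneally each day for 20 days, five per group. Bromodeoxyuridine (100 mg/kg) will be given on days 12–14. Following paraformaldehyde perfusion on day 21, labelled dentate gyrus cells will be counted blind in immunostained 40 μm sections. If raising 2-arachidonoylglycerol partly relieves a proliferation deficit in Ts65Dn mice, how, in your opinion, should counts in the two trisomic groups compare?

I picture a dentate progenitor seeing 2-arachidonoylglycerol rise after each injection and stay elevated for hours, because JZL184 inhibits the lipase covalently. By day 12, its CB1 receptors might be partly desensitised. That could shrink the response, but erasing it would require nearly complete tolerance, which I wouldn't assume at 8 mg/kg.

The mouse might also eat differently. To drive neurogenesis independently, though, I'd expect it to need sustained underfeeding or substantial weight change. In freely fed adults over 20 days, a shift of roughly a few percent seems more likely, so I don't consider this a serious confound. The dosing weights will show it anyway.

A cell in S phase shortly after an injection on days 12–14 takes up bromodeoxyuridine, then divides further, differentiates or dies over the seven to nine days before perfusion. It needn't still be cycling to be counted. The count therefore includes early survival, but hiding increased proliferation would require the drug to kill correspondingly more newborn cells, which I have no reason to expect.

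If the hypothesis holds, I expect more labelled cells in JZL184-treated Ts65Dn mice than in vehicle-treated Ts65Dn mice, with partial rescue leaving them below the euploid vehicle group.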